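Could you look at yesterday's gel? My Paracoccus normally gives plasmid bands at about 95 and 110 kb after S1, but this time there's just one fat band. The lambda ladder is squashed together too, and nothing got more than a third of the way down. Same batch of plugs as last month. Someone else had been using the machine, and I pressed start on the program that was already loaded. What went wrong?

The loaded program is almost certainly the culprit. The ladder suffered too and these plugs worked last month, so your 95 and 110 kb bands have most likely just failed to separate.

My first guess is a program for megabase DNA, with low voltage and long switch times, which would leave your size range bunched near the top after an overnight run. A run that was too short would look similar, and very short switch times can also compress everything above a few tens of kilobases. Check the settings or ask the last user before they are overwritten.

Rerun fresh S1-treated slices using last month's settings. If you don't have them, use 1% pulsed-field agarose in 0.5× TBE at 14°C, 6 V/cm and 120°, ramping from 2 to 12 seconds over 20 hours. Check that no extra program blocks remain. The 97 and 145.5 kb lambda bands should be well separated, with your pair around and just above the lower one.

If the loaded program turns out to match yours, suspect the wrong buffer or an interrupted run. Replace the buffer anyway, since the other user may have left TAE, and check that the pump circulates and the starting current is about what you normally see. Should the ladder resolve but your pair stay merged, load a thinner slice.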